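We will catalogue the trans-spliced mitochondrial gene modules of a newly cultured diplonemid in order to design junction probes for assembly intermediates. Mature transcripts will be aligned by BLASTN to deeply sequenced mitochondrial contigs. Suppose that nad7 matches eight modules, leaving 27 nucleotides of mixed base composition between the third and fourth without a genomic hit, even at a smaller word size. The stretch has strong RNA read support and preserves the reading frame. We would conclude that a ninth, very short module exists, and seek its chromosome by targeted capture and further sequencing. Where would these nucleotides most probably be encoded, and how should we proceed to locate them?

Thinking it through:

Strong read support and an intact reading frame make a sequencing artefact unlikely. Diplonemids append uridines at some module junctions, but that would give a run of T in the cDNA, which does not fit the mixed composition. A missing chromosome is possible, although deep sequencing that recovered the other eight modules counts against it. An unaltered 27-nucleotide module, even one nested inside another, should have appeared at a small word size with suitable short-query settings.

The sequence could instead be present in the contigs but unrecognisable. Diplonemid mitochondria carry out C-to-U and A-to-I substitution editing, sometimes in dense clusters, with inosine read as G. Many such changes within 27 nucleotides would destroy the exact seeds that BLASTN needs. If the cluster lay at a module's end, the local alignment would simply stop early, leaving an apparent gap between two modules. The RNA would still be abundant, mixed in composition and in frame. Several tiny modules joined together could also escape detection, but that requires additional pieces and junctions.

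The most probable location is thus on a chromosome already assembled, directly after the aligned end of module three or before the aligned start of module four, or divided between them, in unedited form. This is a moderately confident inference, and it can be tested with existing data.

Postpone capture and align the stretch to those two genomic flanks, treating A and G as equivalent and likewise C and T. Then restore the original letters and check that the mismatches run consistently from genomic A to transcript G and from genomic C to transcript T. Unedited or partly edited RNA reads spanning the region would confirm the assignment. A ninth module is worth pursuing only if this fails. If it succeeds, redraw the junction and design its probes to accommodate both editing states, since assembly intermediates may be incompletely edited.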